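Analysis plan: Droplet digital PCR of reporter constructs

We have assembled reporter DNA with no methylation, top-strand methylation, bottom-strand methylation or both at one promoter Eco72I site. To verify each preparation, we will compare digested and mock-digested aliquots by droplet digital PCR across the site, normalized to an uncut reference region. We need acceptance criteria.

We will not require hemimethylated constructs to retain all their copies, because one methyl group on either strand protects only partly. Eco72I at 1.8 units per pmol for 16 hours at 37 °C cuts roughly half of such DNA. That approximation comes from limited gel evidence, so we will measure copy loss in known standards of all four states, matching flanks and units per site. Unmethylated standards must be completely cut and fully methylated standards spared. Each preparation must match its standard, although partial loss alone cannot distinguish hemimethylation from an unmethylated and fully methylated mixture.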